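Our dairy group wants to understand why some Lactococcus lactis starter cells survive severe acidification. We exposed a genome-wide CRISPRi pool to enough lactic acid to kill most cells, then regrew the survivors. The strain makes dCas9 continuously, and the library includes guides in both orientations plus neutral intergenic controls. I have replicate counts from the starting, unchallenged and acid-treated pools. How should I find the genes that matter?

Split the guides by strand first, and keep the template-strand set as mild knockdowns. Strong coding-strand guides against ribosomal genes will probably have vanished before you added acid. An analysis restricted to strong guides would therefore miss a class whose partial repression may protect cells.

From frequencies, calculate log2(unchallenged/starting) and log2(acid/unchallenged). Score a gene with coding-strand guides if at least two have reproducible unchallenged counts. For essential genes that have lost those guides, use template-strand guides alone and flag the result. A flat score there settles nothing.

Calculate Z as the gene's mean acid response minus the intergenic mean, divided by the intergenic standard deviation. Add Mann-Whitney tests against those controls with multiple-testing correction.

Then plot template-strand responses by function, looking for a collective rise in translation genes with modest baseline costs. This is a working prediction for acid, since direct support comes from antibiotics in one other species. Slow growth alone can mimic enrichment, so count surviving colonies using inducible knockdowns adjusted to 50–90% of normal unstressed fitness.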